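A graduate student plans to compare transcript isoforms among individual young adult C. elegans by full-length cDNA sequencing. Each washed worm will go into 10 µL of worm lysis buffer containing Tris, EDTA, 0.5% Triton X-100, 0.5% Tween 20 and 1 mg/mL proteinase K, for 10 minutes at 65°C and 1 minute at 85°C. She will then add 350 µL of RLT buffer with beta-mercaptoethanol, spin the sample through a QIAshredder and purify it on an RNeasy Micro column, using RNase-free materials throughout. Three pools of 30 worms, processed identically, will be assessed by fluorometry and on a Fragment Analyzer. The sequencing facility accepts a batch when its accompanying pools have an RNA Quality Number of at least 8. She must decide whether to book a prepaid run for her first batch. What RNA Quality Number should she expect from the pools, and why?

The RNA Quality Number mostly reflects whether the large ribosomal RNAs are still whole, so we need to ask when they could be cut. RNase-free materials make outside contamination unlikely. The QIAshredder shears genomic DNA but largely spares RNA, and RLT with beta-mercaptoethanol rapidly disables nucleases. Thirty adults should also supply hundreds of nanograms, enough for a readable trace.

That leaves the eleven minutes before RLT is added. It is tempting to regard this incubation as protective, since proteinase K destroys RNases and 1 mg/mL is a generous amount. However, digestion takes time, whereas heat and detergent begin releasing the worm's own nucleases as soon as its membranes fail. Triton and Tween do not unfold these enzymes, and EDTA stops only those that need metal ions. Meanwhile, the protease is also removing the proteins that shield ribosomal RNA.

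A longer incubation therefore helps only until the worm has opened. After that, recovery levels off while damage keeps accumulating. Heat adds some chemical cleavage, especially at 85°C if magnesium from the worms or wash buffer exceeds the EDTA. That final minute offers little benefit here, because the guanidinium and column will deal with the protease anyway.

Why might such a lysis still work well for quantitative PCR? A short amplicon can survive in a transcript that has been broken several times. By contrast, an average of one random break per molecule leaves only about 37% intact. Fluorometry could thus show an excellent yield from RNA that is poorly suited to isoform sequencing. The pools may also fare worse than single worms, since they put thirty times the tissue into the same buffer, but the pools are what the facility judges.

She should expect partial degradation and a score below 8, with roughly 4 to 6 as my best guess. I am only moderately confident of failure, and less sure of the number, because the protease could outpace the nucleases. She should hold off booking and first run the planned pools beside pools frozen and mechanically disrupted directly in RLT, paying for the run once a method clears 8.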